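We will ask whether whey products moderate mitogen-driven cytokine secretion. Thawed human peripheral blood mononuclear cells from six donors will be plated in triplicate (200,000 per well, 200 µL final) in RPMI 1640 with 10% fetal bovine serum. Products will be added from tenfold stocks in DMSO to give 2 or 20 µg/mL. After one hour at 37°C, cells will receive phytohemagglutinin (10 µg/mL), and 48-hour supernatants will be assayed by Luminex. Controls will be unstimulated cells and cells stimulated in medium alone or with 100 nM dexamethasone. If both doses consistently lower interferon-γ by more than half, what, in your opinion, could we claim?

The obvious reading is that whey products suppress mitogen-driven interferon-γ secretion, with the effect already strong at 2 µg/mL.

The dilution undermines that reading. A tenfold stock contributes 20 µL to each 200 µL well, so both doses leave the cells in 10% DMSO for two days. These cultures are usually kept at roughly 0.1 to 0.5%. At 10%, DMSO will shut down lymphocyte activation and kill many of the cells, so interferon-γ would fall by well over half with no whey present. None of the controls matches this exposure, and dexamethasone shows only that the response can be inhibited. Agreement across six donors would not help, because the solvent would harm cells from all of them.

Solvent toxicity is therefore the expected explanation, and you could claim nothing about whey. Use thousandfold stocks (2 and 20 mg/mL) to give 0.1% DMSO, or dissolve the products in medium if possible. Include a matched, stimulated vehicle control and measure viability at 48 hours before attributing any suppression to the products.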